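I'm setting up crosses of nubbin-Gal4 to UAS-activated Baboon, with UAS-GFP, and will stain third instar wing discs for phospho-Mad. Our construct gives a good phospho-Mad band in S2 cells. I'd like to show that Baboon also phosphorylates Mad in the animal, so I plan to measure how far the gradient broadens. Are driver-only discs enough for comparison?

Add more genotypes, and be ready for the gradient to fade. Thickveins already makes phospho-Mad in the pouch and needs Punt to do so. Surplus Baboon probably takes Punt away, while dSmad2 keeps Baboon from phosphorylating much Mad. You would lose a large contribution and gain a small one. Resting S2 cells reveal only the gain.

Measure central and lateral pouch separately, using phospho-Mad outside the GFP domain to verify each stain. Include thickveins RNAi as your reference for loss.

Give priority to activated Baboon plus UAS-Punt, paired with UAS-Punt alone. Titration predicts that the combination will bring signal back, possibly across the whole domain. Punt might also enhance Baboon directly, so rescue won't settle the mechanism.

For your original question, use dSmad2 RNAi with and without activated Baboon, then add thickveins RNAi to the combination. Persistent staining supports direct phosphorylation. Avoid missense dSmad2 alleles, whose protein may still compete.

Evidence for this suppression is limited and qualitative, so quantify your own discs and try a second driver.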